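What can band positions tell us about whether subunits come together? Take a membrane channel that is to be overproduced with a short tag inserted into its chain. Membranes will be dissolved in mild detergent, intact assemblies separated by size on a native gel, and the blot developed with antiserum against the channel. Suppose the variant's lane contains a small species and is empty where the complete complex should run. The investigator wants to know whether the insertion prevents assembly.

Most people would first equate the empty position with an absence of complex. To see what that assumes, write the approximate signal from form f with antibody a as

S(f,a) = N(f) × R(f) × D(f,a).

N is the amount of that form, R is the fraction recovered on the blot, and D is the signal that the antibody yields per unit recovered. A band appears only when S exceeds background. An empty position therefore shows that the product is small, without identifying the small factor.

The choice of antibody matters for the overproduced, c-Myc-tagged bacterial channel P66. Antiserum misses one mutant's full-size complex that anti-tag reveals, while anti-tag misses a C-terminally tagged version that antiserum detects as a smaller form. Concealed or damaged binding sites could explain this, as could amounts below one antibody's detection limit. Its reach beyond that system remains open, but the expression tells us how to check another channel.

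First, address R by confirming membrane delivery and solubility in the gel detergent. Protein that stays insoluble gives no band with any probe.

Second, give N a reference by including equally expressed, untagged wild type. Define background with a strain lacking the protein.

Third, and most importantly, change D while holding N and R fixed. Run duplicate blots from the same extracts, probing one for the protein and one for the tag. A specific full-size signal on either requires N to exceed zero, so some complex exists, although perhaps less than normal. A wholly blank lane is uninformative, and more antibody with longer exposure is the first thing to try.

Fourth, measure function separately with the same controls, since activity appears nowhere in the expression. Working channels do not prove full assembly, and inactivity can reflect damaged pores.

Finally, infer impaired assembly or stability when both probes show only smaller forms and wild type assembles fully. Otherwise, report the forms that each detected.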